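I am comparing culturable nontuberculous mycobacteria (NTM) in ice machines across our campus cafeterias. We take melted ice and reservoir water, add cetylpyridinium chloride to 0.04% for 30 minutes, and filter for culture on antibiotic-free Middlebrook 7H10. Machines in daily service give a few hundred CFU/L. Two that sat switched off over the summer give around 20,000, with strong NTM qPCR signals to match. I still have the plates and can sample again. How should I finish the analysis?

Your priority is to identify the colonies, especially from the two idle machines. The pretreatment reduces competing organisms without eliminating them, so a large starting population can dominate the plate. Fewer than a tenth of those colonies might be NTM, even if most from the working machines are. Matching qPCR does not resolve this, because standing water can enrich NTM and competitors together.

1. Resample the ice and reservoirs, and collect feed water before and after full flushing. Measure disinfectant residual and heterotrophic plate counts, which are your best warning. Be suspicious at thousands of CFU/mL and more confident below a couple of hundred. These are unvalidated guides from tap water, so check them against your identifications.

2. Plate several volumes of suspect samples, aiming for 1–300 colonies per plate. Try an antibiotic-containing selective medium in parallel, and check how well it recovers NTM.

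3. Pick at least 10% of the colonies from each sample, either randomly or in proportion to each morphotype's abundance. Pick more if NTM seem scarce, because finding none in n random picks still allows a share near 3/n.

4. Identify the subcultures by MALDI-TOF, using bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Keep separate tallies of NTM, other organisms, unidentified isolates and picks that did not regrow. Examine unidentified isolates by acid-fast staining or sequencing.

5. Calculate adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed). Each sample needs its own fraction, even within one machine.

6. Present both counts with the number analyzed, and compare the machines afresh. Label any earlier figures from high-background samples as possibly mostly non-NTM.

Should the idle machines end up with low adjusted counts, do not declare them clean. Competitors can hide NTM and the pretreatment kills some, while qPCR includes dead cells. Give both measurements and state that those cultures were compromised.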